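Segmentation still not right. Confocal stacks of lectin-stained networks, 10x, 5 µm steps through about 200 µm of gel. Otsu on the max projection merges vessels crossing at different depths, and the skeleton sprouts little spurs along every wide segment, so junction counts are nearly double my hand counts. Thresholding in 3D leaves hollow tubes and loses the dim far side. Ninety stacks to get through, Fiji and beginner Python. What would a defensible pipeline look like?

Stay in 3D, and make the vessels solid before skeletonising.

1. Correct depth dimming by normalising each slice to its bright vessel signal, excluding empty slices.
2. Resample to isotropic voxels and apply a Gaussian blur of about one voxel.
3. Threshold, then use MorphoLibJ closing (radius one or two voxels) and fill lumen-sized holes in cross-section. If tubes stay hollow, train Labkit with lumens painted as vessel.
4. Run Skeletonize (2D/3D) and Analyze Skeleton. Prune terminal branches shorter than the local vessel diameter and merge junctions closer than that.
5. Validate against blinded hand counts in about ten crops across conditions, then freeze the settings and batch with a macro.

At 10x, closely stacked vessels will still merge, so report your junction error alongside the more robust volume fraction and length density.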